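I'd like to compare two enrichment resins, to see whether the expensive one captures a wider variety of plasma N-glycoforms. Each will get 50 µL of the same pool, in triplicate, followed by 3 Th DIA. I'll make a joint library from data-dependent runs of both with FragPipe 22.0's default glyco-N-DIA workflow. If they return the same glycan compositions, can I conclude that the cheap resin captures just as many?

Both resins would be viewed through one shared selection step. If that step favours conventional cases, different populations can look alike simply because their distinctive members are gone. Something similar affects surveys of mobile DNA, which sometimes carries adjacent sequence with it. Counting only long, uniquely matching segments conceals real short or shared ones and makes the events seem more uniform.

Your selection happens at library export, where this workflow keeps only glycans with UniMod database identifiers. That can remove nearly half the identifications. If the expensive resin's advantage lies among the others, you would wrongly call a tie. Agreement would apply only to exported compositions.

Further library runs or a bigger glycan list would meet the same restriction, so compare coverage by searching each DIA file directly in Byonic with MS1-derived precursors. Expect roughly fourfold more matches than through DIA-Umpire, while MSFragger reading the files as data-dependent gives too few to be useful. Apply identical settings to both resins: two precursors per scan, 10 ppm precursor and 20 ppm fragment tolerances, and a 1% false discovery rate. Require repeat detection, and inspect resin-specific hits, since two fucoses and one sialic acid differ by only 1.02 Da.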